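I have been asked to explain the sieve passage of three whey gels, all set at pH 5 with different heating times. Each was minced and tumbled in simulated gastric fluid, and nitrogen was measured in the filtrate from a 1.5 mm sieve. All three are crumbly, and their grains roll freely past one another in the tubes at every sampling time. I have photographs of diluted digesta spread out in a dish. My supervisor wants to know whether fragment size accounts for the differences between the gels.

Before using these photographs, I should ask whether they show the objects that reached the sieve. They would fail to do so with a sticky mince, such as whey gel set at pH 3. Its fragments can hold together through gentle tumbling and be retained as clumps. Dilution takes those clumps apart, so the picture promises more passage than occurs. With that kind of gel I would need to photograph the digesta undisturbed first.

My gels are crumbly, though, and the grains move independently in their own fluid throughout digestion. There are no clumps for dilution to destroy. Spreading the grains only makes their outlines easier to measure, so the photographs I have are suitable.

I will go ahead with the usual analysis. For each fragment I will calculate d = 2√(area/π), then find the share of total area in fragments larger than 1.5 mm. Passage is 100 × blank-corrected filtrate nitrogen / initial gel nitrogen. Plotting passage against the oversize share at each time will show whether the coarser digests pass less.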